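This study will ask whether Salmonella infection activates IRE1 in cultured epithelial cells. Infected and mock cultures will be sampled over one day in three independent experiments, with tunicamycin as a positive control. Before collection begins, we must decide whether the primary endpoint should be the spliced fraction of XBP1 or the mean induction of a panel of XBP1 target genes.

The spliced fraction will measure XBP1 output, with the gene panel as support. Neither will suffice for a negative conclusion, because both can be unchanged in this type of infection while IRE1 is phosphorylated and signals to JNK. As results differ between laboratories, we will test whether that separation occurs in our system.

The ratio of phosphorylated to total IRE1 on immunoblots will therefore be a second primary endpoint. Both endpoints will be compared with time-matched mocks at 1, 4, 8 and 20 hours, and they will not be merged into one score.

If both increase, splicing will be retained as the routine assay for these conditions. An increase confined to phosphorylation will be reported as such and will prompt IRE1 knockdown to verify the band. Signalling will be claimed only if an output, such as JNK phosphorylation or E2F1 loss, depends on IRE1. Two flat endpoints with valid controls will be reported as no detectable activation. Wherever splicing is flat and usable blots are missing, we will classify IRE1 status as undetermined.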